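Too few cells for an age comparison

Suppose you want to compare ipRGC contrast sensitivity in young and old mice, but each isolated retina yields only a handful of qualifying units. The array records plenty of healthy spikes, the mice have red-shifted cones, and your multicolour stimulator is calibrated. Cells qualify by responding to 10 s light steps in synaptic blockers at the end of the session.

Most people would first record more retinas, but the screen itself can miss roughly two thirds of putative ipRGCs. Before adding drugs, interleave bright melanopsin-high and melanopsin-low steps matched for cones. Also admit units firing more persistently to the high spectrum without an equivalent onset increase. Allow, on limited evidence, for about a third of positives being false.

The benefit differs between labs, so check it at both ages. Drop the new test if its additions match shuffled-label chance, and lengthen blockade steps if 60 s recovers most. Otherwise, compare ages using units passing either test.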